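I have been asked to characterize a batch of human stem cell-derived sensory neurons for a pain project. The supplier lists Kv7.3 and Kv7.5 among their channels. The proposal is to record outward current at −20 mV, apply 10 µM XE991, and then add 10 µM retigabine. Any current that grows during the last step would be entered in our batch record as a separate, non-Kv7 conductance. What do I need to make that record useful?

Current recorded in a blocker can still be flowing through the blocker's own target. Cloned Kv7.3/Kv7.5 passes about half its normal current in this much XE991, and retigabine drives the remainder above the original amplitude. Our proposed rule would label that a separate conductance even though it is all Kv7. Cloned Kv7.4 is mostly suppressed and scarcely recovers, so one dose cannot be trusted across subunits. These neurons may resemble either, and findings vary from lab to lab, so I need to find out on our rig.

I will start by checking the supplier's list with quantitative PCR and immunostaining. That should be enough to show which subunits are present, though I must not rank them by the brightness of different antibodies.

Most of my effort goes into three recordings from each of a few neurons. I will measure Kv7 current at −20 mV in vehicle and call it Iv. Next I will perfuse 10 µM XE991 until successive sweeps stop shrinking and take Ix. A fixed, short incubation could catch the block while it is still developing. Finally I will add 10 µM retigabine, keeping XE991 in the solution, and take Ir.

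For each cell, Ix/Iv tells me what escaped block. I can express recovery as (Ir − Ix)/(Iv − Ix), which reaches one when all the lost current is restored. I will then compare these values with the total outward current under the same conditions. Even an impressive drop in that total would not prove complete block.

If the Kv7 component rebounds, I will not enter a separate conductance on this evidence. I will test for one if that component stays nearly absent while retigabine still increases outward current.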